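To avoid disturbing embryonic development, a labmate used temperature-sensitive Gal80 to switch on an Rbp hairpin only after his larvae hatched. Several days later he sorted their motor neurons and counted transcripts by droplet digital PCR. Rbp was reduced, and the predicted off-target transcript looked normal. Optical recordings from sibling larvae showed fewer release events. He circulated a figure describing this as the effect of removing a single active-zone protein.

Measure unc-13, cac and Rim in those same samples, and treat them as primary results. Several days of RNAi leaves time for functional partners to fall with the target. Under sustained Rbp knockdown, unc-13 mRNA can drop by around half, which could itself reduce release. Counting Rbp more precisely cannot detect that, and neither can checking a gene chosen for sequence similarity.

Divide each gene's copy concentration by the geometric mean of two stable references. Then compare with controls that share the driver, transgenes, insertion site and temperature schedule. Calculate confidence intervals across independent sorts, since droplets are not biological replicates. A partner counts as spared only when its interval excludes a loss that would matter.

Follow any decrease with immunostaining, totaling the partner's signal per Brp-marked active zone, ideally beside a direct knockdown of that partner. Evidence for this coupling is narrow, so his induction schedule needs its own test. If partners do fall, the figure should describe a combined perturbation. A second, non-overlapping hairpin can then check specificity, and restoring the partner can test its contribution.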